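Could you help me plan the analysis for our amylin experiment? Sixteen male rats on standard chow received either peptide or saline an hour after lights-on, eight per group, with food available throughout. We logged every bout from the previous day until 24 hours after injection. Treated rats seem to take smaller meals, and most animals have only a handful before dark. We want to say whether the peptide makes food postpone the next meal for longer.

Those smaller meals are the reason to avoid the usual satiety ratio, interval divided by meal size. It rises when meals shrink even if pauses stay the same, and it overlooks chow left from earlier meals. Here is what I would do.

First, estimate gut contents continuously, using yesterday's records so that rats are not assumed empty at injection. Set x to zero after a long pretreatment pause. With emptying described by dx/dt = −k√x, each bout ends at x = max(0, √x_previous − k × gap/2)² + grams, where gap is the time since the last bout finished.

Second, give both arms the same k. A clearance time T for x₀ grams gives k = 2√x₀/T. Without one, pick the k that best predicts held-out saline intervals. Confirm that your conclusion survives multiplying it by 0.5 and 1.5.

Third, tabulate each complete post-injection intermeal interval alongside x at the end of the meal before it. Keep daytime and night-time intervals apart, because phase can matter more than the drug, but do not reset x at dusk.

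Fourth, fit `interval ~ fullness * treatment + (1 | rat)`, which shares information among your sparsely sampled animals. Add random slopes if they are estimable. Intercepts describe baseline waiting and slopes describe added minutes per gram. Show predicted intervals at fullness values that both arms reach.

Fifth, inspect a moving average and compare prediction errors with the ratio's. Scatter will be wide, but mean daytime control intervals should lie roughly near 2√x/k.

Sixth, use logistic regression to relate fullness to whether a bout finishes the meal. Your peptide could promote stopping while hardly altering intervals.

Amylin can slow gastric emptying, and persistent slowing would resemble heightened sensitivity to fullness in this model. You will need a separate emptying assay to distinguish the two.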